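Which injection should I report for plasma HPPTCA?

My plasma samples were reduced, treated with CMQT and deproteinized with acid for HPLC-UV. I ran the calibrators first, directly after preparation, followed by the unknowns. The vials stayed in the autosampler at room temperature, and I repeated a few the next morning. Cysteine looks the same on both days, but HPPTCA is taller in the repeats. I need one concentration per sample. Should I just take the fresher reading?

No. Reinject the whole set now, including the calibrators, and build a new curve.

Your earliest injections caught an unfinished reaction. Free thiols such as cysteine take up CMQT in minutes, which explains their agreement across days. HPPTCA starts reacting with the surplus reagent only once acid is present, probably because its sulfur-containing ring must open first. Its signal climbs for roughly five hours at room temperature and then stays level for 48 hours or more. Although HPPTCA itself is fragile, the labelled product keeps well.

Your original calibrators had the least time to react, so their curve makes later samples look too concentrated. Averaging or applying one correction factor cannot fix this, because each vial was at a different stage.

In future, let every acidified tube stand for five hours at room temperature before centrifuging, with the acid and surplus CMQT left in place. The peak also develops in separated supernatant, as yours did. Because the timing has not been widely verified, check it with hourly injections of one preparation and another the following morning.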